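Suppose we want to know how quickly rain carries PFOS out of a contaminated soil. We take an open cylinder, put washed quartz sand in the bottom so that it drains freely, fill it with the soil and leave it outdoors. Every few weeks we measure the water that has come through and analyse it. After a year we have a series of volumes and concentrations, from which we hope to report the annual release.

You will want to multiply and add, but that gives you what left the sand. Although quartz sorbs little, drained sand is full of air-water interfaces, and PFOS collects on them. Remember the size of this effect: each centimetre can delay breakthrough by roughly 65 millimetres of drainage. Five centimetres can hide much of a year's leaching.

So before building, calculate the drainage needed for breakthrough, D = L(θ + KA). Here L is bed thickness, θ is its water content, K is the interfacial partition coefficient, about 0.15 cm for dilute PFOS, and A is interfacial area per volume, about 43 cm⁻¹ in drained coarse sand. These values rest on little evidence and could be wrong severalfold.

Aim to keep D below about a tenth of your expected drainage. For one year of rain, that usually means replacing the sand with fine stainless mesh on a perforated plate. That design is unproven, so compare PFOS with a conservative tracer under realistic unsaturated flow. Flooding removes the very interfaces you are checking for. Finally, extract any underlayer with its pore water, and count that PFOS as having left the soil.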